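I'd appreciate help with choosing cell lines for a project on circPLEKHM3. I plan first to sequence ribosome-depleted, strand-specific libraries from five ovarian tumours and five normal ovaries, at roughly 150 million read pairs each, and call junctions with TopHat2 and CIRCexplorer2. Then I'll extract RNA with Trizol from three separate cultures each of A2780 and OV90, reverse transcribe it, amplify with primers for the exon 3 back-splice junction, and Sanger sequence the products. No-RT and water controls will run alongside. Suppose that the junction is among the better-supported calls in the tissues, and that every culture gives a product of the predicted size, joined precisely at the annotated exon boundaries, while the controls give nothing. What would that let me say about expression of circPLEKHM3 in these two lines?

I picture the RNA sitting in a living cell until Trizol arrives and denatures the proteins around it. Splicing stops, and nothing in the extraction or subsequent waits is likely to join its ends. A circle might be nicked, but it would usually keep its junction.

Its first real chance to mislead me comes during reverse transcription, when the enzyme could jump between linear templates and create an apparent back-splice. No-RT and water controls would miss that. However, switching favours short repeated sequences and has no particular reason to land on splice sites. It would have to recreate the exact exon boundaries in all six cultures and abundantly in independently prepared tissue libraries, which I find unlikely. Trans-splicing or an exon duplication could give a precise junction in linear RNA, but both are much less likely than ordinary back-splicing here.

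I would say that both A2780 and OV90 express the exon 3 back-splice junction, which is good evidence that both express circPLEKHM3 and makes them reasonable candidates for the project. Endpoint PCR doesn't show how much they contain, so I would use junction RT-qPCR to choose between knockdown and overexpression, adding RNase R treatment alongside linear PLEKHM3 to confirm circularity directly.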